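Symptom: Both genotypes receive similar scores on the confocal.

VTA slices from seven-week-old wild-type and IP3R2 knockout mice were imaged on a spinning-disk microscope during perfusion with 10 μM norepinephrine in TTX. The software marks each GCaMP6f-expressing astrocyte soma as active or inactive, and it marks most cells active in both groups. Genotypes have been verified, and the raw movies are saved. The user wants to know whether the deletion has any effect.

Such scores arise when small and large signals both clear a threshold. Knockout VTA astrocytes can still release stored calcium, probably through other IP3 receptors. Their steady rise may reach only a third of the height of wild-type oscillations and still earn the same label.

Begin by inspecting raw wild-type traces for clear, drug-linked responses. This dose can activate almost every soma, but results conflict between laboratories for unexplained reasons, sometimes with nothing evident at 40 μM. Without a convincing wild-type response, you cannot interpret the mutants.

Next, outline somata by anatomy or an astrocyte label, regardless of activity. Disable rolling baseline correction, which can remove a sustained signal. Compute (F − F0)/F0, where F0 is mean fluorescence before treatment. Find when the whole field passes two standard deviations above its baseline mean, and extract each soma's maximum and area under the curve over the next minute.

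Compare these values and overlay the waveforms. The expected ratio rests on limited two-photon evidence, so measure it on your confocal using identical settings for both genotypes.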